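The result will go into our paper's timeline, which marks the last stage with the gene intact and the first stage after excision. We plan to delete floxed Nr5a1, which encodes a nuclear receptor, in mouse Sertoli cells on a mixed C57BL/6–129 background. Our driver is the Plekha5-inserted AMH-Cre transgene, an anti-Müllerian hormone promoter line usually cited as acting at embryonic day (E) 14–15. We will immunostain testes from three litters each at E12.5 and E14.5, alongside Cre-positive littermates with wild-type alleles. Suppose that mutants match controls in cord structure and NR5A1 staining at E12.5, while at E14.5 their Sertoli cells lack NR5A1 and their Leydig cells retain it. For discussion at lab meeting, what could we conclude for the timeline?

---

The E14.5 result is the easier end to interpret. Failed staining could mimic deletion, but Leydig cells in the same sections retain NR5A1, so the antibody worked. Cre toxicity or the Plekha5 insertion could disturb Sertoli cells, but the Cre-positive controls share both. The mixed background might shift development slightly, yet littermate comparisons across three litters make it an implausible cause of cell-specific protein loss. We can reasonably infer that excision has occurred by E14.5.

At E12.5, however, we would be using protein to make a claim about DNA. After Cre removes the floxed segment, existing messenger RNA continues to be translated, and existing protein remains until it is degraded or diluted by division. A cell could thus have lost both alleles hours earlier, perhaps as much as a day, and still stain normally, particularly as immunostaining is poor at detecting modest decreases. Normal cords add little, since structural changes would lag further behind.

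Could Cre really be active that early? Endogenous Amh switches on in Sertoli cells at around E11.5 to E12.5, so a transgene using its promoter plausibly could be, although results differ between labs on whether this line acts by E12.5. The usual E14–15 figure tells us when activity is established, without excluding an earlier start. Indeed, for protein to be gone by E14.5, Cre must have accumulated, recombined both alleles and left time for decay, which pushes excision earlier. It might begin around E13, but it might already be under way at E12.5, and our staining would look the same. There is a real risk of labeling a partly deleted stage as intact.

For the timeline, we can confidently write “NR5A1 protein present at E12.5, lost from Sertoli cells by E14.5,” and mark E14.5 as the first sampled stage after excision. We cannot mark E12.5 as the last stage with the gene intact. That label should wait for a sensitive PCR for the recombined allele in E11.5 and E12.5 gonads, with E14.5 mutant testes as the positive control.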